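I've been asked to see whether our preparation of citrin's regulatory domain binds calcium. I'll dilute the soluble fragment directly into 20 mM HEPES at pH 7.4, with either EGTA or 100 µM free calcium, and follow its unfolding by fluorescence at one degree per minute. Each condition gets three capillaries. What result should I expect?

I'm comparing an ingredient with its complete absence, which can credit a specific interaction with something that any similar substance would do. Cytometrists meet this when mast cells pick up antibodies indiscriminately, and a control without those antibodies makes the staining look specific.

In citrin uptake assays, calcium has just such a second job. It supplies counter-charges to anionic lipids, and chelating it in low salt can abolish transport, probably by destabilising the vesicles. Adding it back then imitates regulation.

But that requires a membrane, and my capillaries will hold only soluble protein and buffer. The signal reports folding, and nothing has to stay sealed. I'll run the ordinary EGTA and calcium comparison at matched pH. A ligand that prefers the folded state stabilises it, so if the preparation binds calcium, I expect a higher melting temperature.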